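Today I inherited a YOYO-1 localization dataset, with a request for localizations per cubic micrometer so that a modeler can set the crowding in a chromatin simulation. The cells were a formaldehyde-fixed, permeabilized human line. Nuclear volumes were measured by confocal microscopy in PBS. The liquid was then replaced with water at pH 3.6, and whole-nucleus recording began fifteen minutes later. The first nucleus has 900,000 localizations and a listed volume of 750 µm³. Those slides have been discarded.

The volumes were taken in PBS, but the counts came after a sudden switch to acid. That switch can take about 40% off a fixed nucleus's volume in ten minutes, although the lack of salt would suggest expansion. Simple division would pair my count with a volume the nucleus no longer had.

Without paired stacks, my best estimate of density during recording is N/(0.6 × V), with N the count and V the PBS volume. Here that is 900,000/450, or 2,000 per µm³, about 1.7 times the 1,200 obtained from the PBS volume. I will label both, since the higher value describes the contracted specimen and should not be taken as native crowding. The factor is provisional, having little evidence behind it beyond one cell line, and I can test it by imaging spare nuclei before and after the same exchange.

Sudden acid also reduces localization yield, and rescaling may not recover local packing. For the simulation I will request new samples, sealed in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. These drift toward pH 3.7 over three to five hours with much less distortion.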